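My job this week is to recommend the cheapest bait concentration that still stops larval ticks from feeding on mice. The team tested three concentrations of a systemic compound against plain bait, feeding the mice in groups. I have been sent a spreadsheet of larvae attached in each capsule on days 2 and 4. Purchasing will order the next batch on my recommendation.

The choice depends on telling complete control from partial control, and this spreadsheet cannot do that. If I subtract the counts, a weak bait could score 100%, because larvae can feed and leave unseen while dead ones stay put. With incomplete control, the overstatement might be ten to twenty points. That range rests on little evidence, so I can't use it as a correction, though I can check it by scoring a repeat both ways.

I'll tell purchasing that completed feeding has not been measured. Then I'll request about ten mice per concentration plus concurrent controls, each given 40 larvae and its own cage over a moat. We'll collect replete larvae twice daily until none are still feeding. For each concentration, I'll compute 100 × (control mean − treated mean) / control mean, then redo it with nymphs about eight weeks later.

I also want each mouse's plasma drug level beside its yield. One reluctant eater could produce all the survivors, which would point to intake as the problem.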